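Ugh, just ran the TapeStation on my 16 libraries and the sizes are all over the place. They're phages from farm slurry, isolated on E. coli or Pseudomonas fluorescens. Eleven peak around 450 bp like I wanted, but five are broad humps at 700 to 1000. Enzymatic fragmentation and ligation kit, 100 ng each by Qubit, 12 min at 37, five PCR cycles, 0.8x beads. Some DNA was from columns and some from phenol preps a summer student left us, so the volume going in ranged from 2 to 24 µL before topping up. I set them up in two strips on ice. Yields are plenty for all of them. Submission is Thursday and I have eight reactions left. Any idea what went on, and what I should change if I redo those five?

My best bet is EDTA carried in with the DNA. Many fragmentation mixes are sensitive to it because it binds magnesium, and 24 µL of TE brings twelve times as much as 2 µL. Line up the five against input volume, prep type and strip position:

1. If they had the largest volumes and were in TE or a similar elution buffer, it's probably EDTA, and a bead cleanup will fix it.
2. If they're phenol preps regardless of volume, suspect carryover, particularly with a low A260/230 or a peak near 270 nm. The same cleanup applies.
3. If they share a strip or sit together, suspect mixing or timing. Mix the enzyme in thoroughly on ice and move straight to a preheated block.
4. If they're related phages, modified bases could be slowing digestion. Try longer fragmentation or mechanical shearing.

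Overamplification can also give broad humps, but is unlikely after five cycles.

For the redo, clean 300 ng or so of each with 1.8x beads and elute in 10 mM Tris, pH 8, without EDTA. Give it ten minutes at 37 °C and don't overdry the beads, as long DNA comes off slowly. Requantify and use 100 ng in equal volumes. Keep the 12 minutes, since extending it on clean DNA could overshoot.

If time allows, run the two worst first. If they come out near 450 bp, do the other three, leaving three spare reactions. If they stay long, try one at about 20 minutes before committing the rest.

Keep the original libraries, because they may well assemble fine. Long fragments cluster less efficiently, so if Thursday gets tight, calculate molarity from each library's own mean size, pool those five at about 1.5 times their share, and tell the facility. With plenty of yield, you could also do a double-sided bead selection on half of each, which costs no reactions.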